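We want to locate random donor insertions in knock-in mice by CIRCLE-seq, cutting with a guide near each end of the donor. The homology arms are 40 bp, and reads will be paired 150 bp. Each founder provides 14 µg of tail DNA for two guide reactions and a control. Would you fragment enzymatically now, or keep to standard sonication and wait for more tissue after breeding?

Best answer: Reads getting stuck in the homology arms is the familiar problem, but 40 bp arms leave room to reach flanking sequence. Your decision really turns on whether a procedure's appetite for material is unavoidable. When nearly all the input is thrown away, improving one early step can do as much as multiplying the sample.

Sonication nominally turns 14 µg into 140 ng of circles, well short of your 750 ng. Accept that as inevitable and you'll breed founders before knowing where their insertions are. Some of the loss may come from sheared ends failing to take adapters, though that hasn't been tested.

Go enzymatic first. CIRCLE-seq yield can depend heavily on this choice, and 3.5–4 µg can be enough for a 250 ng reaction. Support for that number is slim, so pilot it on wild-type tail DNA prepared like your founders'. Use EDTA-free buffer, time the digestion to give 300 bp, and circularize at 5 ng/µL. Measure what remains after Plasmid-Safe treatment, then divide 750 ng by the fraction recovered. If the answer is under 14 µg, process the founders now, and confirm any insertions by junction PCR.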